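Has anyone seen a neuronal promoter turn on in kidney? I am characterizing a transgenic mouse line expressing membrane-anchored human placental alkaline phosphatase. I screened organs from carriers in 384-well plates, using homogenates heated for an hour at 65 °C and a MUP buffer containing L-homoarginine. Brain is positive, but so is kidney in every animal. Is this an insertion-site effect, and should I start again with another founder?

Keep the line, and assay kidneys from several nontransgenic littermates beside those of your carriers. Heat and L-homoarginine suppress most endogenous alkaline phosphatase, yet mouse kidney can still read high with no reporter present. That is the likeliest explanation, and changing founders would not cure it. Littermates play the role that vehicle-injected animals play in vector experiments, which empty wells and other organs cannot do.

Match the animals for age and sex, heat all samples together, and include placental phosphatase standards on the plate. Express the slopes as enzyme per milligram of protein, then take the carrier mean minus the littermate mean, with a confidence interval. Separately, stain fixed kidney from both genotypes, using carrier brain as a positive, or test for the human transcript.

Believe the renal signal only when carriers exceed littermates and that separate test agrees. If both genotypes are comparably high and unstained, report background and omit kidney from your specificity comparison, remembering that faint expression could be obscured.

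This background has mainly been described in a few male C57BL/6 mice, so your littermates must establish its size in your strain.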